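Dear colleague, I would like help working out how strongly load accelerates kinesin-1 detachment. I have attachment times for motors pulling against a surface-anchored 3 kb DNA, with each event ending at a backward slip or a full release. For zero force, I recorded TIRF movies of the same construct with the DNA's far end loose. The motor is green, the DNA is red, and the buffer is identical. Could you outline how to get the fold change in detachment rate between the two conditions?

A quick division of those two means would probably overstate the effect of load, because the experiments define the end of an event differently. Under tension, recoil exposes a detachment as a slip. With loose DNA, an event ends only when the motor escapes. That DNA exerts almost no drag, but it slows diffusion about tenfold, so a detached motor has longer to rebind. Gaps below a millisecond vanish between frames.

Expect the loose-DNA durations to be roughly 35-50% longer than bare-motor durations. A true twofold acceleration could then look nearly threefold. That size is tentative and the rebinding is inferred, so establish the baseline from your own movies.

1. Sort the runs into green-only and green-plus-red groups. The green-only motors supply your bare reference, provided the DNA label is reliably detected. Do not pool the groups.

2. Check that bleaching, movie ends, and microtubule ends are not cutting off long runs. Any new recordings should accommodate twice the bare mean and its tail.

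3. Fit both groups with one minimum duration. For complete exponential runs, τ is the average retained duration minus that cutoff. Bootstrap τ_DNA/τ_bare.

4. Estimate p = 1 − τ_bare/τ_DNA, the chance that DNA converts an escape into a hidden rebinding. This requires short gaps and the same intrinsic detachment rate. A good single-exponential fit proves nothing here, since merged runs are exponential too.

5. Verify that the groups move at the same speed and that DNA alone does not bind microtubules. Shorter DNA or more salt should shrink the ratio if this explanation holds.

6. Leave the loaded times uncorrected, and state the smallest slip you can detect, since smaller ones will be missed.

7. Calculate the fold change in rate as τ_bare/τ_loaded. Report τ_DNA/τ_loaded beside it, noting that its reference may be inflated, and check whether your conclusion survives both choices.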